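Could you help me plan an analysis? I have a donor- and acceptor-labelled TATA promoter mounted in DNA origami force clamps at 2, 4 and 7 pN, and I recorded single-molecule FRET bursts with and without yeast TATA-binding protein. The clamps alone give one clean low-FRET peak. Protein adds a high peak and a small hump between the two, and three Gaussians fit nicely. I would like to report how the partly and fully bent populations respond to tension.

First find out whether the hump is bending at all. Intermediate FRET can appear only when protein and origami are both present, which your protein-free control cannot reveal.

Measure the same labelled promoter as a free duplex, with and without protein, matching buffer, concentrations and burst selection. This is the decisive control, and it locates your unbent and bent peaks. Add a zero-force clamp by cutting the spring strand, and try another promoter and protein combination.

If the duplex lacks the hump but every protein-containing origami sample shows it, treat it as background. Fit protein-free data with one Gaussian, and the rest with two plus a middle Gaussian of fixed area. Choose that area from normalised histograms with well-separated outer peaks. Omitting the component can distort those peaks, while floating it can absorb real signal.

Report f = A_bent/(A_bent + A_unbent), using the fitted areas, alongside the controls. Inspect residuals and vary the fixed area to test your conclusions.

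If the hump occurs on the duplex or tracks force or added factors, leave it unfixed and investigate dye effects, a true intermediate or fast exchange.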